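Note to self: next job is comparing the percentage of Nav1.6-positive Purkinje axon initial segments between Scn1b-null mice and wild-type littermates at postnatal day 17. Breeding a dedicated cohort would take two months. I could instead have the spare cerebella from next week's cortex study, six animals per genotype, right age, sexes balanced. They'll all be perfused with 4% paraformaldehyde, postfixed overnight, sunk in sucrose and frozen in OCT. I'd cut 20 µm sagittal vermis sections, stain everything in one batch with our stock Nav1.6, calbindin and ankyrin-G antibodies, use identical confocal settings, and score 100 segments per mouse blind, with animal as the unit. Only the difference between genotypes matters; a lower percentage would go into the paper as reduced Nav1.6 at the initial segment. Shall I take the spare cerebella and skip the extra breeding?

The spare animals match your age and sex requirements, and six per genotype with blind scoring and animal as the unit is a reasonable design. Sagittal vermis sections suit Purkinje axons. Nulls are small and sick by day 17, but a dedicated cohort would be too, so breeding gains you nothing there.

What it would change is fixation. Sodium channels at the initial segment sit in a dense protein scaffold, and their staining is often sensitive to aldehyde crosslinking. Brief or light fixation is usually preferred, so 4% perfusion followed by an overnight postfix risks pushing Nav1.6 toward your detection limit.

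Would that cancel, since both genotypes get identical treatment? Not reliably, because you are scoring positive or negative. If wild-type signal barely clears threshold, a modest reduction could look like wholesale loss, and if neither clears it, you would miss a real difference. Losing β1, a channel partner, could also alter epitope accessibility, yet you would report that as less protein. Calbindin and ankyrin-G help you find the segments, but good staining for them would not validate Nav1.6. Antigen retrieval might rescue it, though you have no stated evidence of that for your antibody.

That risk is serious enough that I would not rest the claim on tissue prepared as planned, although I can't say the stain will fail. But the animals have not been perfused yet, and the cerebellum can be separated before the cortex goes into its overnight postfix.

So take the cerebella, but arrange to remove them immediately after perfusion and move them to sucrose with little or no postfix. This week, confirm on one spare wild type prepared that way that nearly all Purkinje initial segments stain clearly for Nav1.6, and breed for lighter fixation only if they do not. I am fairly confident this will save you the two months.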